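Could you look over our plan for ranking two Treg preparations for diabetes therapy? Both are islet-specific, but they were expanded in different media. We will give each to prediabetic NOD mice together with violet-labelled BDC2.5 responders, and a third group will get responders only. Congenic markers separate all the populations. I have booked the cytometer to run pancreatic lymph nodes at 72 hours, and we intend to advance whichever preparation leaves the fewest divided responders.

Please book more days, because that rule could select the weaker product. Antigen-specific Tregs appear both to limit division and to delay the departure of divided cells. A potent preparation might leave the pancreatic node full of dye-dim responders at 72 hours, when their control counterparts have moved on. This idea comes from a single infection model, so check it in NOD mice as follows.

1. Schedule all three groups for days 3, 4 and 5, with at least three to five mice apiece per day. Shift those dates if a responder-only pilot shows that they miss early division, splenic arrival or the fall in node numbers.
2. Collect pancreatic nodes, spleen, pancreas and an inguinal node.
3. Obtain bead-based responder counts and violet profiles everywhere, gating out Tregs. Include Annexin V and a viability dye.
4. Rank the products on all sites and days together.

Favour the preparation giving less dilution and lower counts across organs without increased apoptosis. A crowded node alongside a sparsely populated spleen and pancreas suggests retention and should not disqualify a product.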